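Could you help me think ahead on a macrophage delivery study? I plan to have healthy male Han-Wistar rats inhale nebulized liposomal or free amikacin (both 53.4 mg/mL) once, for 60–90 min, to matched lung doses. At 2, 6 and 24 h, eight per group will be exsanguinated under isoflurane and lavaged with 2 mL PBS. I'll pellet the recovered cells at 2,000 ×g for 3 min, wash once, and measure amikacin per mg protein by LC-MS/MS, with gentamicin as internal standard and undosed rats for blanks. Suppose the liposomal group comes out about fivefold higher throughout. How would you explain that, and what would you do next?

Let's start with what is in our pellet. We haven't sorted it, so other cells could contribute, but healthy rat lavage cells are typically about 90% or more macrophages. For cell composition to create a fivefold gap, roughly four-fifths of the free-drug pellet's protein would have to come from drug-poor cells absent in the other group. That is implausible after one exposure, especially from 2 h onward, and exsanguination limits blood contamination.

Could we be pelleting extracellular liposomes? Submicron vesicles move only roughly a millimetre in this short spin, and the wash removes most trapped fluid. Aggregates could come down, but they would have to supply most of the signal at every time point, so a modest contribution is more likely.

We would therefore read the result as about fivefold greater delivery to alveolar macrophages. They engulf liposomes carrying concentrated drug, whereas free, polycationic amikacin enters slowly and is absorbed from the airspaces sooner. Next, we would run cytospin differentials, confirm internalization by imaging, and spike cold blank lavage with liposomes to measure carryover. We would then measure lavage fluid, lung tissue and plasma over a longer period and test intracellular bacterial killing, since LC-MS/MS counts both released and still-encapsulated drug.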